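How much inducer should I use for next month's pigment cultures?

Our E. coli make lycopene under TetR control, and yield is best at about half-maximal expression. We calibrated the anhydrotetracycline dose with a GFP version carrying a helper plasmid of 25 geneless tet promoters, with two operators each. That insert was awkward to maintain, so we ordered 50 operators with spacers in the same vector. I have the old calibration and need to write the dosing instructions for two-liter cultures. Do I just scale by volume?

Recalibrate first, because the old concentration will probably overshoot your target. Both inserts have 50 operators, but bare operators take up TetR more effectively than operators embedded in promoters, including promoters with nothing to express. Your new strain should reach half-maximal output at a lower dose, make more pigment before induction and show less fold induction. Reducing the dose will not cure that extra background, whereas using fewer operators can.

1. Make a few shorter versions, perhaps with 10, 20 and 35 operators. Use varied 10–30 bp spacers, exclude sigma factor binding elements and finish with a terminator.
2. Put these, both existing plasmids and the empty vector into your GFP strain. Calculate sites per cell as repeats × operators per repeat × plasmid copies.
3. Titrate in production medium, including zero inducer and several dilutions below your old range.
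4. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is the dose, αk is background, k is amplitude, K is the midpoint and n is steepness. Ignore K if a curve is almost flat.
5. Plot K, background and fold induction against sites, keeping the two designs separate. The bare count that reproduces your old curve tells you their relative potency. Choose the shortest array that meets your needs.
6. Use that construct's K as your starting concentration. For two liters, the amount in micrograms is 2 × K when K is in ng/mL. Confirm pigment yield in a small culture first.
7. Passage the construct, preferably in a recA-deficient host, and check its length by restriction digest. Examine GFP by flow cytometry too, since decoys can widen differences between cells.

You cannot calculate the correction from the old calibration. The bacterial evidence is limited, and no general conversion exists. Transcription initiation may disturb TetR binding, but that is unproven and spacing may also contribute.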